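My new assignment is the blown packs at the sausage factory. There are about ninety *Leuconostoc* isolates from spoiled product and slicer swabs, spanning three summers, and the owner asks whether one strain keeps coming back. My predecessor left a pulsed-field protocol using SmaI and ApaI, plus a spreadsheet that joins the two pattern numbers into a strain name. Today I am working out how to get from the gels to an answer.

What happens to an isolate with only one number? In *Listeria innocua*, whole resident clones can be untypeable with ApaI, so insisting on two patterns hides them. I don't know whether *Leuconostoc* behaves similarly, so I'll check whether failures follow particular types across runs. I'll group isolates by whichever enzyme works throughout and retry failed digests once, using fresh plugs and a control known to cut. If the control works and the plug cuts with the other enzyme, repeated failure goes into the strain name as "non-typeable". The isolate stays, with its grouping provisional until sequenced.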